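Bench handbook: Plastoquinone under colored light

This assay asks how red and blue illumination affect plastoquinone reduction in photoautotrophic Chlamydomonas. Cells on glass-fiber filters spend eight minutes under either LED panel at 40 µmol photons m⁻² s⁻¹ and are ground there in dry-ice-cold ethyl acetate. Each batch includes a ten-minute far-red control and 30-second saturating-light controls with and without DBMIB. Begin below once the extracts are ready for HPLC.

The treatments last sixteen times as long as the saturating control. Over minutes, even modest light can reduce more plastoquinone than that control does, probably through exchange with storage pools.

1. Run each extract untreated and after reduction with 5 mM NaBH₄. The untreated-to-treated plastoquinol ratio gives F, the reduced share of the total, without assuming a fixed photoactive pool.
2. Compare the two saturating controls. A match supports saturation of the rapidly accessible pool, but places no limit on an eight-minute sample.
3. Tabulate F first, alongside both references, spectrum, intensity and duration, so readers can interpret the scale.
4. Add the index 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating controls respectively. Retain results over 100%, because clipping could erase a difference between colors.
5. Propagate the reference errors, because a denominator near 0.3 magnifies them.
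6. After an overshoot, measure F and total plastoquinone per cell at several times. Exchange has not been observed directly, and a rising total would point to synthesis.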